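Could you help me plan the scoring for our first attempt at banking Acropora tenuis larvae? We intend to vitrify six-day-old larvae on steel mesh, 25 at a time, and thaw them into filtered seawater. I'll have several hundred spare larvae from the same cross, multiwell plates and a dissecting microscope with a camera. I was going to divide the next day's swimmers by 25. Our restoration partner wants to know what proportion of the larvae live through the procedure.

Check the size of the swimmers before you call that fraction survival. In Lobactis scutaria, larvae vitrified on steel mesh return as normal-looking swimmers with about a third to a half of the usual volume, and Fungia fungites appears to give small swimmers too. The likely cause is cracking into pieces that go on swimming, so that one larva can be tallied repeatedly. Whether your Acropora will lose size is uncertain, so build the measurement into this run.

1. Keep some of the spare larvae untreated, so that you have controls of the same batch and age on scoring day. Record the number loaded on each mesh.

2. Count at 24 hours after warming. Accept normally shaped bodies swimming directionally, and reject stationary, spinning and irregular ones. Undersized swimmers can meet this standard, and a total below 25 can conceal splitting if other larvae have died.

3. Put swimmers and controls in separate shallow wells, each with a flat meniscus, and photograph them with a stage micrometer.

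4. Fit an ellipse to every outline. Take half the major axis as b and half the minor axis as c, and calculate V = (4/3)πb²c. Work in volume, because losing two thirds of it shortens a same-shaped body by only about 30%.

5. Compare the histograms, and divide the swimmers' median by the controls' median. This shows any size shift, but cannot distinguish breakage from shrinkage or be used to correct the count.

6. Since your partner is asking about individuals, vitrify some larvae singly too, and recover each in its own well. Two or more swimmers in a well at 24 hours show splitting.

If the volumes match, go ahead with your ordinary survival calculation. If the swimmers are smaller, send your partner swimmers recovered per larva loaded, along with the relative volume and the single-well findings.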